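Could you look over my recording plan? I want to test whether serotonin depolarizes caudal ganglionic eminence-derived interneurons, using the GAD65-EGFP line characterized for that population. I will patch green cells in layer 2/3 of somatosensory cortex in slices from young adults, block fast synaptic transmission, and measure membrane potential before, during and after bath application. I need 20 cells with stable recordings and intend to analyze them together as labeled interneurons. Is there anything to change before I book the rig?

Go ahead as planned, and treat the green cells as interneurons. The identity concern with this line arises in the basolateral amygdala, where about a third of fluorescent cells appear to be principal neurons. Work there calls for a local check with an excitatory marker and independent identification of each cell. Your recordings are in somatosensory cortex, where the line's selectivity is established, so you need no extra allowance for principal neurons.

Book enough time for 20 good recordings plus your normal technical losses, spread over several mice. Confirm that the cell under the pipette is the fluorescent one, record a steady baseline, apply serotonin for a fixed period and follow the washout. Monitor access resistance, use a fresh slice for each application, and interleave vehicle controls to reveal drift.

Calculate the voltage change for each cell, and account for cells coming from the same animal in your statistics. Show individual responses as well as the mean, because interneuron subtypes can respond differently. Describe the sample as EGFP-labeled, mainly caudal ganglionic eminence-derived interneurons.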